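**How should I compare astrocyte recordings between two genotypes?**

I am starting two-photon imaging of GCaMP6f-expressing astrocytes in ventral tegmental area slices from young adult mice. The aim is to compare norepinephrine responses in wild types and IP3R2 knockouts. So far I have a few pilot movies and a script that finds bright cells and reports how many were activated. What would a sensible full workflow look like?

These movies arise when norepinephrine activates α1 receptors, generating IP3 that releases stored calcium and brightens GCaMP6f. Removing IP3R2 largely silences somata elsewhere, but VTA astrocytes can retain store release, probably through other IP3 receptors. Your script could therefore report similar counts for very different signals.

1. Establish that your wild types respond before interpreting any knockout. In TTX, 10 μM norepinephrine can activate almost every soma. However, labs get conflicting results, including no obvious response at 40 μM, and the cause is unknown. Use hippocampal astrocytes as a positive control if yours are quiet. A weak ATP response is no reason to discard a slice.
2. Choose expressing, SR101-positive somata at 820 nm, where fluorescence is independent of calcium. Picking cells that brighten biases the sample.
3. Switch to 920 nm and record three baselines, followed by a three-minute application.
4. Compute ΔF/F0 = (F − F0)/F0 with a pre-drug F0. A sliding baseline can remove a plateau.
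5. Mark onset when the whole field exceeds its baseline mean by two standard deviations. Analyze the next minute, calling somata responders above their own baseline mean plus four standard deviations.
6. Base your conclusion on maximum amplitude, area under the curve and shape. Most knockout somata may respond, but with a sustained rise around a third as high as the wild-type oscillations and about half the area. Skip peak frequency, since knockout peaks merge.
7. For mechanism, wash out, reapply with a blocker, and compare second-to-first ratios against blocker-free slices. Prazosin (10 μM) should nearly eliminate wild-type responses. Knockout responses should vanish with 2-APB (100 μM) or cyclopiazonic acid (50 μM, begun right after the first application). Because 2-APB also blocks store-operated entry, verify that BTP-2 (25 μM) spares them.

The knockout picture rests on little evidence and imperfect drugs, so check those ratios in your own slices.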